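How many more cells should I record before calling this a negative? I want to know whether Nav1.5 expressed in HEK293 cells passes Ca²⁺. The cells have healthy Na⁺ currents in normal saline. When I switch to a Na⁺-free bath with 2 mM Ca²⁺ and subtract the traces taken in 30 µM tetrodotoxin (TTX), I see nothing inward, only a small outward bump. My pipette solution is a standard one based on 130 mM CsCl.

More cells will not settle this until you change the pipette solution. Cs⁺ can leave through Na⁺ channels, and TTX blocks that efflux along with any Ca²⁺ entry. Your subtraction therefore gives their sum, and the bump could conceal an inward current.

Use impermeant N-methyl-D-glucamine (NMDG⁺) instead. Fill pipettes with 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl and slightly lower in osmolality than the bath. Base the bath on NMDG too, keeping your 2 mM Ca²⁺, and exclude Cs⁺, K⁺ and Na⁺ from both solutions.

From −100 mV, apply steps between −90 and −25 mV, spaced 5 mV apart. Repeat in TTX, subtract, and normalize to capacitance. If any cell still gives outward current, dialyze longer and check its stability. An inward current through these channels should vanish when you hold at −50 mV.

Masking is plausible in cell lines, but the direct evidence is limited to mouse myocytes. You can test it by trying both pipette solutions on sister coverslips.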